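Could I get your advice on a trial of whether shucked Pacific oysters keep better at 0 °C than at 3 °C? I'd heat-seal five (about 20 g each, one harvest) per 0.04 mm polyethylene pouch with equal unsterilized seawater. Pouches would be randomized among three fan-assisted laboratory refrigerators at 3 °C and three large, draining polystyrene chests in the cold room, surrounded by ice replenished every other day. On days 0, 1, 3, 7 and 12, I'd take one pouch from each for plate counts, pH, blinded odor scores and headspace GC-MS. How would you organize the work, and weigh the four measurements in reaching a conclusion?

With only 3 °C between treatments, I'd first ask whether the temperatures will stay apart. Melting ice holds at 0 °C, and a large insulated chest in a cold room should lose little in two days. Refrigerator air cycles, but 200 g or so of oysters and seawater will smooth that out, so the difference should hold.

Your replicates are the refrigerators and chests, three per temperature, so you need 30 pouches and 150 oysters. Sample headspace first, then score odor on coded samples brought to the same temperature, having removed a portion aseptically to homogenize for counts and pH. Use marine agar and cool incubation to recover cold-adapted spoilers. Analyze temperature by day, with storage unit as a random effect, expecting the clearest separation on days 7 and 12.

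Set rejection limits beforehand, and let odor and log counts decide. Falling pH is supporting evidence, since oyster glycogen ferments to acid, and GC-MS helps explain the odors. Conclude that 0 °C is better if it delays both odor rejection and bacterial growth, as I expect it will.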